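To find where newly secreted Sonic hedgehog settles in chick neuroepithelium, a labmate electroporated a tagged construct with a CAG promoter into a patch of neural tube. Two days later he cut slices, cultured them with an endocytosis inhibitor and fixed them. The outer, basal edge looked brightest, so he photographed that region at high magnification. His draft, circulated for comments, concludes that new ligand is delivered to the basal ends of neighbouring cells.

Fluorescence in such a slice comes from everything that survived two days of expression, plus whatever was made during treatment. The inhibitor can redistribute the older pool, and the tag does not reveal age. This matters for Hedgehog in Drosophila wing discs, where basal buildup follows a block in constitutively expressing tissue, but protein induced with the block appears in puncta that favour the apical side.

The draft therefore needs a second expression schedule. Use a doxycycline-inducible construct with a source marker, and begin induction and inhibition together, sparing the producing cells from the block if possible. Retain the CAG slices for comparison, and add slices lacking either inducer or inhibitor. Verify that uptake is blocked. Image from the lumen to the basal edge with about 0.5 µm between sections, and define background from uninduced tissue before choosing any close-up.

Chick tissue need not follow the fly, where the apical bias is itself qualitative. If basal signal persists after fresh induction without prior leak, he can report basal accumulation. A claim about delivery would still need evidence of the route.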